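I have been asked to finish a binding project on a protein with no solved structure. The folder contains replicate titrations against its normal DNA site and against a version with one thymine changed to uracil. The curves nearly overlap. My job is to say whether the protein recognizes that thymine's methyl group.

I cannot say no yet, because the complex might rearrange and compensate for the missing methyl. Evidence for that is thin, but I can check. I will measure binding with cytosine and 5-methylcytosine there, each opposite guanine, and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. I will also footprint the thymine, uracil and methylcytosine duplexes with DNase I, free and saturated. Rescue by methylation with a normal footprint would support recognition. A uracil pattern that differs only when protein is bound would mean that those overlapping curves describe different complexes.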